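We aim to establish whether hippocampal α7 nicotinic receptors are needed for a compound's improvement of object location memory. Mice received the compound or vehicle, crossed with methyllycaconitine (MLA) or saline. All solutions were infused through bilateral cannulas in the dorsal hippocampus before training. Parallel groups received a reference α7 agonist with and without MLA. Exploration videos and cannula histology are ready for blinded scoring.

A negative MLA result is ambiguous when the antagonist must reach the brain from the blood. A systemic 10 mg/kg dose may occupy roughly one mouse brain α7 receptor in six, which calls for a blocker with high measured occupancy, such as NS-6740. Our MLA went directly into the hippocampus, so that obstacle is absent and the standard analysis applies.

We will exclude misplaced cannulas before unblinding. The discrimination index will be time at the moved object minus time at the unmoved object, divided by their sum. We will fit a two-way model and report the compound-by-MLA interaction with its 95% confidence interval. Total exploration and the effect of MLA alone will also be examined.

Loss of the benefit, without impairment from MLA alone, will support a requirement for local α7 receptors. A preserved benefit, with an interval excluding meaningful attenuation, will argue against one. Experience with MLA is mixed across laboratories, so the analyst should first confirm that it blocked our reference agonist.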